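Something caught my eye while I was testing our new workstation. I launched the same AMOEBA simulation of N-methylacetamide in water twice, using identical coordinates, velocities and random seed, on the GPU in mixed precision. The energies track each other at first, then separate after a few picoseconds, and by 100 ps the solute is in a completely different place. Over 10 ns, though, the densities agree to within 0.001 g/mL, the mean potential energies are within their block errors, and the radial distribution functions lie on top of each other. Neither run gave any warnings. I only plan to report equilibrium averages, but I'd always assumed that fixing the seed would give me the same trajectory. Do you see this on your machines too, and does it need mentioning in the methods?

Nothing is wrong. I don't have machines of my own, but this is well-known behavior in GPU molecular dynamics. Parallel calculations can add numbers in a different order on each launch, producing tiny rounding differences. Molecular motion is chaotic, so these grow until the trajectories separate, typically within picoseconds. The seed fixes the random numbers but does not control that rounding.

Your matching densities, energies and radial distribution functions are the checks that matter for equilibrium averages, so go ahead with production.

- In the methods, give the software version, GPU, precision mode, integrator, time step, polarization convergence tolerance and how you estimated errors. The divergence needs no mention, though you could write, "Simulations used mixed precision on a GPU, and uncertainties were estimated by block averaging."
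- For replicates, use different seeds and initial velocities so that the runs separate from the outset. You can keep both existing runs, discarding their correlated opening portion with the equilibration.
- If you ever need exact repetition for debugging, try a short run on a single CPU thread or OpenMM's Reference platform. Double precision alone generally just delays the separation, and deterministic GPU options may not cover every AMOEBA calculation.

Keep these inputs and averages as a handy test after future driver or software updates.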